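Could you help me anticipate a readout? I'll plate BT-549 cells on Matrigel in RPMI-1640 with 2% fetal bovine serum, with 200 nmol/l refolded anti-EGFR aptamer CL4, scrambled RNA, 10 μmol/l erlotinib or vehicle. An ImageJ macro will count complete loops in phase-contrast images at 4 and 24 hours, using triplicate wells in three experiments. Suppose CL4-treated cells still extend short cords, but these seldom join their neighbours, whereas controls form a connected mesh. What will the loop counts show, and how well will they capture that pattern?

Consider what a cell does after landing on the Matrigel. It attaches, pulls on the gel and sends out extensions, and over the next few hours these meet neighbours and stabilise into a mesh. With CL4, your cells get as far as extending cords but seldom make the connections. A loop needs every side joined, so even a few missing links remove it, and mostly unjoined cords will enclose almost nothing.

Could those cells simply be dying? A day in 2% serum with EGFR signalling inhibited might cost some viability, but erasing the mesh that way would take substantial early injury, and you would expect rounding, blebbing and debris. Cells that attach and extend cords are doing active work, and a deficit at 4 hours would precede most apoptosis. Scrambled RNA also controls for general RNA toxicity. Death is therefore an unlikely main explanation, although a live/dead stain at 24 hours would check for a late contribution. In any case, it would not alter how the macro counts the pattern you describe.

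The other concern is that loop counts have a floor: short cords and completely rounded cells both score zero. That limits what the number says about the remaining structure, but it will not hide the difference from a connected mesh.

Expect many loops with vehicle and scrambled RNA, and very few, possibly none, with CL4. The gap should appear at 4 hours if the controls have closed their meshes by then, and be clear at 24 hours, even if control loops have merged into fewer, larger ones. Erlotinib need not match CL4, since it blocks the kinase rather than binding the receptor's exterior. Loop counting will capture the failure to connect well. Add representative images, and total cord length or junction counts, to show that cord extension persists.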